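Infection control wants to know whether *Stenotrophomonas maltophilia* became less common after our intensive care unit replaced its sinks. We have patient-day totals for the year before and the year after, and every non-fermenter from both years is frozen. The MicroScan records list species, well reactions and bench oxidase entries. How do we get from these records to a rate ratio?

Verify the oxidase entries behind the species names before counting cases. MicroScan combines that entry with the wells to form a biotype. Some products read *S. maltophilia* as positive, which can be enough to file it under another non-fermenter's name.

Suppose a year has T true cases in D patient-days, and a fraction m is lost this way. Ignoring other errors, the recorded rate is T(1 − m)/D. Dividing the later rate by the earlier gives:

Recorded ratio = true ratio × (1 − m_after)/(1 − m_before).

Equal losses cancel in the ratio, although both rates are too low. Unequal losses, which a change of product or strains could cause, can imitate or hide a benefit. If none were lost before and a quarter afterwards, an unchanged rate would appear to fall by a quarter. Routine controls cannot estimate m, because their reactions are clear-cut.

1. Run oxidase products from two manufacturers on *P. aeruginosa*, *E. coli* and ideally at least ten independently confirmed *S. maltophilia* isolates. Share each overnight blood agar culture between the products and follow their reading times.
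2. Designate as decisive the product that leaves *S. maltophilia* negative while detecting positive controls.
3. Regrow both years' non-fermenters that were entered as positive, whatever their reported species, since missing cases carry other names. Test with both products, because repeating only the original cannot expose its bias.
4. Record both readings and retain agreed positives, as some strains really are positive.
5. Recalculate changed biotypes with the stored wells. A switch to *S. maltophilia* at 85% probability or more points to the oxidase entry.
6. Recount cases under one definition and calculate (cases_after/D_after)/(cases_before/D_before), with a confidence interval.

Present original and revised ratios with products and lots. Evidence for this effect is sparse, so use your own retesting to judge its size.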